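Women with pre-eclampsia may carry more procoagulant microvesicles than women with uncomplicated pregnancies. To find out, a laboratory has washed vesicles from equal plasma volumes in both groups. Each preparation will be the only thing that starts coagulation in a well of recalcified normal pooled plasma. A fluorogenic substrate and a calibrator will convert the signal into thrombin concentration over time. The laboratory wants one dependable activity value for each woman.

Begin with what the instrument sees. Fluorescence comes from free thrombin plus thrombin bound to alpha-2-macroglobulin. The software estimates the bound share from the curve's tail, so an unfinished curve has an inflated peak and no endogenous thrombin potential.

Finishing requires a timely burst, which requires initiation to outrun tissue factor pathway inhibitor (TFPI). Weak vesicles barely manage this, so small disturbances shift their bursts greatly. Omitting corn trypsin inhibitor preserves their contact signal, and omitting phospholipid preserves their differences, but neither removes that brake.

It follows that TFPI must be blocked. Incubate the pool, calibrator plasma included, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Combine 70 µL with 10 µL vesicles and 20 µL Tris-buffered saline containing 0.5% albumin. Warm for 10 minutes, add calcium and substrate, record for 90 minutes and rank by peak.

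Unbraked plasma can also amplify stray activation, so collect it in low-contact-activation citrate tubes. Direct evidence is sparse, so verify flat treated blanks and finished control curves first.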